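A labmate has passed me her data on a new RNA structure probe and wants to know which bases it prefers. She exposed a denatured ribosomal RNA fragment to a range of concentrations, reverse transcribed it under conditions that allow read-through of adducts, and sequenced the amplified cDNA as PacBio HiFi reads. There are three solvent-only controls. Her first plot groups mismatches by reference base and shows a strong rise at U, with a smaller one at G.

These mismatches arise when reverse transcriptase meets an adduct and inserts the wrong nucleotide, usually opposite the damaged base. Amplification preserves that change in ordinary DNA, which the sequencer then reads accurately.

A rise at U would make me pause if she had sequenced the RNA directly with R9.4.1 pores and Guppy. Uridine calls are fragile there and can absorb most of the extra errors from a modified cytidine. I would then need the base composition of the sites most changed from controls. But her reads are HiFi reads of cDNA, and no adduct ever entered a pore. Grouping by reference base is appropriate.

I will trim primers, discard poorly covered positions, and compute the mismatch fraction for each of the four bases. Then I will subtract the corresponding solvent-only fraction and plot the remainder against concentration. If both increases stand clear of the control spread, I will tell her that the probe gives signal mainly at U and secondarily at G. I will avoid quoting an exact reactivity ratio, since adducts differ in how often they cause misincorporation.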